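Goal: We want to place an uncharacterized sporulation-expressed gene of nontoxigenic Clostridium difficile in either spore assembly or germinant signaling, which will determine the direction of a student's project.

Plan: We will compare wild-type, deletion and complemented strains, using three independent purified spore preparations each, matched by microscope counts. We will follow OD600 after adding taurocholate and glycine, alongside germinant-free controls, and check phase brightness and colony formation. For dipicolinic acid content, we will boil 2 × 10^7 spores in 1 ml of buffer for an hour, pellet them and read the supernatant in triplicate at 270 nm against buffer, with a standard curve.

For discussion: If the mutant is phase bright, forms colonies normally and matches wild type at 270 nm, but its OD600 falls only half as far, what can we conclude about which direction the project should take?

The fall in OD600 comes from spores losing refractility as they degrade cortex, release calcium dipicolinate and take up water. Half the fall could mean that half our spores respond, which would suggest signaling. It could also mean that all respond but each has less refractility to lose, which would suggest assembly.

Matched counts and three preparations make a loading accident unlikely, germinant-free controls cover settling and spontaneous germination, and complementation would tie the effect to our gene. Normal colony formation argues against dead spores, but plates allow many hours for slow germinators to catch up. Phase brightness is also coarse, since a spore with only part of its dipicolinic acid can still look bright.

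That leaves the 270 nm reading carrying the case against an assembly defect, and it is too weak for that. At a few tenths of a picogram per spore, we would expect only a few micrograms of dipicolinic acid per milliliter, giving an absorbance of roughly 0.1. An hour of boiling can also release nucleotides, nucleic acids and protein that absorb there, and fine debris adds scatter. Neither a buffer blank nor a pure standard curve removes those contributions. A mutant with poorly assembled layers might shed more such material, so it could match wild type while holding substantially less dipicolinic acid. Triplicates would simply repeat the error.

We therefore could not choose a direction from that result. We are confident of the ambiguity, though we have no good grounds yet to favor either explanation.

Before assigning the project, we should remeasure the boiled supernatants by terbium fluorescence, which is far more selective for dipicolinic acid, using a spiked aliquot to check for quenching by phosphate or other material. We should also score individual spores for phase darkening during the OD run. Low content with nearly all spores turning dark would send the student toward assembly. Normal content with a large fraction staying bright would make germinant signaling the better working hypothesis, although access through the coat and cortex hydrolysis would remain possible explanations.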